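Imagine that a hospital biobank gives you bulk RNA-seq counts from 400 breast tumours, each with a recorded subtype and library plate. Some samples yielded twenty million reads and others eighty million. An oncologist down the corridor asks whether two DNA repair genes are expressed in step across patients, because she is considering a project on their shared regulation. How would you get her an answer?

Most people would scale each sample, take logs and correlate. But scaling assumes that counts are proportional to library size, and for many genes they aren't. If log count has slope b against the log scaling factor, you leave slope b−1. Even a flat gene acquires a downward trend. Two genes trending alike can look strongly linked, and opposite trends can mask a real partnership. Neither a single plate nor a clean PCA rules this out.

So compute L, log library size, from filtered raw counts, and find each normalized gene's Spearman correlation with it. With 400 tumours, about 95% should sit within ±2/√400, which is ±0.1. Look at both tails. Then plot her genes, A and B, against L, and compare their correlation with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].

If dependence is negligible, scaling will do. Otherwise, correct each gene. RUV-III does this using averages of deep and shallow libraries within subtype and plate as pseudo-replicates. Without such groups, regress each gene on L and correlate residuals. Either can erase biology tied to depth, so confirm her pair on another platform.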